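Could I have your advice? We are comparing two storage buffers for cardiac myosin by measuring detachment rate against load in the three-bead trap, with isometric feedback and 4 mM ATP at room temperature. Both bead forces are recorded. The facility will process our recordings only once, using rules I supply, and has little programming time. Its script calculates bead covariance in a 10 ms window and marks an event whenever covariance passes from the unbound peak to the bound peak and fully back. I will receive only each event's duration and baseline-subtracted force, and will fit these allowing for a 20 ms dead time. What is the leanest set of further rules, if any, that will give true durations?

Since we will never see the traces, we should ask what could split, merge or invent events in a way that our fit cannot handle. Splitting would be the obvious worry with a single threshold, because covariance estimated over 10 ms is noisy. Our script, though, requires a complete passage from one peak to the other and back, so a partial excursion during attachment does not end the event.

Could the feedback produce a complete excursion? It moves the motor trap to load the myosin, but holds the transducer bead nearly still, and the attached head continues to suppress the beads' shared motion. But what if the attached head itself shifted and briefly moved both beads together? Suppressing thermal motion would not prevent that, and the script would read any sufficiently large rise as release. Argument cannot tell us how large it would be. We have only experimental data, and not much of it, to tell us that spikes under about 5 ms do sometimes pass a full-transition detector, and a conformational change is just one possible cause. A look at the force trace across a few short gaps would show whether ours have them.

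Since we receive only a list, we could never reassemble the pieces, and both buffers would appear to give faster detachment than they really do. The facility does have the motor-bead force, which stays loaded if the head is still attached. Combining that with a short gap limit spares real rebindings in which the force relaxes, though it discriminates poorly near zero load.

We should treat split attachments as a real risk and request one extra pass, before any measurement or removal of short events: merge across every gap that both lasts under 20 ms and shows no return of motor-bead force to baseline.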